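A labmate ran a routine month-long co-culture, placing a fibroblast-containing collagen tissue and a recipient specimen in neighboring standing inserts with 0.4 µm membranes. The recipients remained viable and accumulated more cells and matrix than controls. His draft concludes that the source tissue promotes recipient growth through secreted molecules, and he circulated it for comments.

That conclusion requires verified separation. Despite such membranes, fibroblasts can enter the other insert within roughly three weeks and overlay healthy specimens with cells and matrix. Observations are limited and vary between labs, so he should check his system.

He should repeat with stably labeled source cells, image recipients before rinsing, and search them, surfaces included, for the label. Source tissue and unexposed recipients serve as controls. He should then compare effects with and without affected wells. Meanwhile, the draft should say that co-culture helped and contact was not excluded.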